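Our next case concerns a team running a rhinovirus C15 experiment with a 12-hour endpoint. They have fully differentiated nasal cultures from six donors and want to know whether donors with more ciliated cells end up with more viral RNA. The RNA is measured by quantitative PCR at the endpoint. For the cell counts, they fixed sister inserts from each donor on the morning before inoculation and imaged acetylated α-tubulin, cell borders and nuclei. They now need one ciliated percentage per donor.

Can they simply count tufts? Remember when that goes wrong. Some 12 hours into a rhinovirus C infection, a ciliated cell may have lost its apical tubulin signal while still expressing FOXJ1. In those samples, you would identify cells by FOXJ1 and describe their cilia separately. You would also check the effect against mock cultures, because laboratories have had mixed results.

Now look at when these inserts were fixed. It was before inoculation. The imaged cells are mature and never met the virus, so infection cannot have disturbed their tufts. What happened later in the other wells has no bearing on that stain.

So yes, go ahead in the usual way. Choose fields without looking for well-ciliated patches, and use the borders and nuclei to distinguish individual cells. Divide the number of tufted cells by the total, counting the same way for every donor. Then plot each donor's percentage against viral RNA at 12 hours. The images they already have are sufficient.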